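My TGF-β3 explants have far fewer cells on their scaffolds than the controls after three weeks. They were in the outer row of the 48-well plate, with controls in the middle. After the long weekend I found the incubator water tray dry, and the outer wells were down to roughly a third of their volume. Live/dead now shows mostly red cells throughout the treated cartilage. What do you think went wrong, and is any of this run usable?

Evaporation almost certainly killed them. Outer wells dry fastest, and at a third of the volume the medium would have approached 900 to 1,000 mOsm. Because all the treated explants were on the edge, you can't separate treatment from position, so this run says nothing reliable about TGF-β3.

The controls may still give you a three-week colonization baseline and material for working up stains, provided they kept their volume and are mostly green. Record the humidity failure alongside those data. I wouldn't keep culturing the treated explants, although anything sampled before that weekend remains useful as pilot data. If you still have the spent medium, comparing edge and center osmolality would document the problem.

For the repeat, use only the inner 24 wells, fill the perimeter with sterile PBS or water, and randomize treatments within each donor. Use about 0.8 to 1 mL per well if the explants leave room, and change it every two to three days with fresh TGF-β3, typically 10 ng/mL. Run live/dead on spare explants at day zero and week one to catch trouble early.

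Before starting, check the incubator door seal and weigh a water-filled plate before and after a weekend inside. A loss of more than about 5% of the liquid needs attention. Then make topping up the tray a Friday job.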